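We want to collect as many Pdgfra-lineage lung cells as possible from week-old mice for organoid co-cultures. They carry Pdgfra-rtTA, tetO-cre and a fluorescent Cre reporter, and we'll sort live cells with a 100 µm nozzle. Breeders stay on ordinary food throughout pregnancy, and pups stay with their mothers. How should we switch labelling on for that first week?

The familiar concern is capturing endothelial cells through embryonic induction, but your drug-free pregnancies avoid that.

Your yield depends on a treatment taking effect in every eligible cell, and any it misses will be discarded. Coverage is easy to overrate: cells given several plasmids together often express only some, for unknown reasons. In your case, the weak link would be relying on the mother for delivery. Her chow alone reportedly labels pups much less efficiently, probably because milk contains too little doxycycline. The loss hasn't been quantified, but wanted cells would go to waste.

Inject each pup intraperitoneally with 100 mg/kg doxycycline on the day it is born. At 10 mg/mL, a 1.6 g pup takes 16 µL. Then feed the mother 625 mg/kg chow until harvest. Stain a sample from the first litter to see what proportion of PDGFRα-positive cells fluoresce.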